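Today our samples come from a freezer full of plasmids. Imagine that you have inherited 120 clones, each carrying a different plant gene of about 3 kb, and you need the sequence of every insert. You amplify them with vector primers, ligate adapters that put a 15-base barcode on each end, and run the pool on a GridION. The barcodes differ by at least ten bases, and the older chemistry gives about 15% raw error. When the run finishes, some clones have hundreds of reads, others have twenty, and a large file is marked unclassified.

The usual move is to allow four edits per barcode and trust the consensus to outvote any strays, but that can mix clones badly enough to corrupt their sequences. You may object that two times four plus one is less than ten. That arithmetic assumes you found the real barcode and that it had at most four errors. These reads promise neither, and insertions and deletions can make barcodes closer than they look. You can end up with around ten times the consensus error, and throw away a good clone for mutations it never had.

So what should you do? First, and above all, insist on both barcodes, each within two edits. Give primer matching its own tolerance.

Second, filter on quality and length, and count what is left. You need 30 reads per clone, and you should design the run to deliver 100 or more. For that clone with twenty, try three edits. If it is still short, put it on another run.

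Third, cluster the reads in each bin. If you find a gene belonging to another clone in the pool, suspect barcode crossover. Remember that strict matching cannot fix a tube that was already mixed. Once you have checked, build your draft and polish it.

Fourth, take a few deeply covered clones with independent Sanger sequences. Compare them with and without indels, and expect one or two errors per thousand bases. Then draw random subsets repeatedly at several depths and rebuild. Is error still falling at the depth you planned? Then sequence more.

Finally, these cutoffs have not been widely tested, so calibrate them. Leave some barcode pairs unused, try several tolerances, and stay below the point where their share of reads leaps. Repeat that when your chemistry or software changes. And if strictness costs too many reads, order more widely separated barcodes of 20–30 bases next time.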